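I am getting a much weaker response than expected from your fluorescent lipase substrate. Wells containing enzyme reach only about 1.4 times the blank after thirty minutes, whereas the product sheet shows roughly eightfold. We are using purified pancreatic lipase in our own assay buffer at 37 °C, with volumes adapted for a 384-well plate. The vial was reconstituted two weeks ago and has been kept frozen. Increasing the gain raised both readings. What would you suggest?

My first suspicion is a high blank from hydrolysed substrate, followed by a buffer that does not support pancreatic lipase. Gain amplifies both readings, so it will not improve the ratio.

To separate these, compare your current substrate with a freshly reconstituted vial, in both your buffer and the product sheet's, with and without enzyme. Include buffer-only wells and read every minute for thirty minutes.

- If the old substrate's blank starts high, the stock has degraded. Store fresh stock in dark, single-use aliquots, using anhydrous solvent if an organic one is specified.
- If the blank climbs, the substrate is hydrolysing in the assay. Dilute it just before use, try a pH nearer 7.5, and omit BSA, which can contribute esterase-like activity.
- If only the recommended buffer works, check your additives. Pancreatic lipase needs colipase when bile salts are present, benefits from calcium, and can be inhibited by Tween or Triton.
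- If blanks are low but both buffers give little activity, try fresh enzyme at one, three and ten times your current concentration.

Also confirm that scaling down preserved the final concentrations, and use a sealed black plate, briefly spun. If the response stays weak, run the sheet's exact protocol and send us the lot number and raw traces so we can investigate.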